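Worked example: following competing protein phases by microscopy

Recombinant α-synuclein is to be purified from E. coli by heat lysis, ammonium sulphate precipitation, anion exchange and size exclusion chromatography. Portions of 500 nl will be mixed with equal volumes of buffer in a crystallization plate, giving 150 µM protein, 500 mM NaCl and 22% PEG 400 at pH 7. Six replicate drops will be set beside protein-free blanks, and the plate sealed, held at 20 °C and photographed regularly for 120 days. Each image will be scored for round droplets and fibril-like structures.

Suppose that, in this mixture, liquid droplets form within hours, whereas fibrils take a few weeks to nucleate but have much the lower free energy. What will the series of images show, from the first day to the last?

Droplets and fibrils draw on the same pool of dissolved protein. Droplets persist only while that pool stays at their saturation concentration. Fibrils, having much lower free energy, keep growing until the pool falls well below that level. The phase that nucleates faster therefore appears first, and the more stable one eventually consumes it.

Could protein breakdown over 120 days confuse this sequence? It would take appreciable protease or microbial contamination, which is unlikely in heat-treated, twice-chromatographed protein sealed in high salt and PEG. Fibril cores also resist proteolysis, and a general loss of protein would not explain droplets shrinking just as fibrils grow in the same drop. It does not alter the prediction.

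On the first day, the protein drops will fill with round droplets. Over the following days these will settle, fuse and coarsen into fewer, larger ones. After a few weeks, fibril-like bundles or clusters will appear, sometimes in or on droplets. Because nucleation is random, the six replicates will probably start on different days.

Both forms will then coexist for a while, with droplets shrinking or converting as the fibrils spread. By day 120, the drops should be dominated by fibrillar material, with few or no liquid droplets, and the blanks should remain clear. The series runs from droplets, through a mixture, to fibrils, and it does not reverse.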